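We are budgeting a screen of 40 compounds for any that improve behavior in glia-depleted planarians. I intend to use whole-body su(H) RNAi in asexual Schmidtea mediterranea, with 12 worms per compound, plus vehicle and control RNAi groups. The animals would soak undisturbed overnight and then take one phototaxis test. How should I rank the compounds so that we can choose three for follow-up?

Rank them by how well they preserve phototaxis after 20 minutes of shaking under direct light. Undisturbed su(H) knockdowns reach the dark within two to three minutes, so close behind controls that a compound has little to correct. After shaking under light, they are delayed or fail, while controls perform normally. This defect probably comes from losing glia.

1. Confirm glial depletion in worms from the same RNAi batch. Include knockdown and control RNAi animals for each compound and for vehicle.

2. Take a rested baseline. Start worms at the middle of a covered gradient arena, film them, and record positions each minute for five minutes.

3. Put the dishes on an orbital shaker at 50 to 100 rpm for 20 minutes, with an LED 25 to 30 centimeters above them. Check that the water temperature holds steady. A shorter session might work, but use the full treatment unless a side-by-side test shows an equal effect.

4. Repeat the assay after a brief transfer delay, staggering the dishes so that the delay is always the same.

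5. Run some worms twice without stimulation to measure the effect of retesting.

6. Test mean positions against the midpoint with one-sample t-tests, omitting time zero and applying a Bonferroni correction. This tells you whether each group prefers the dark, but not whether groups differ.

7. Calculate the change in position from before to after stimulation, retaining worms that never arrive. Compare that change directly between compound-treated and vehicle-treated knockdowns, and check whether the compound also alters controls.

8. Inspect speed and heading to distinguish better crawling from better steering. Reject compounds whose small decline merely reflects a poor baseline.

Advance up to three compounds that clearly reduce the decline after stimulation while leaving rested performance intact.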